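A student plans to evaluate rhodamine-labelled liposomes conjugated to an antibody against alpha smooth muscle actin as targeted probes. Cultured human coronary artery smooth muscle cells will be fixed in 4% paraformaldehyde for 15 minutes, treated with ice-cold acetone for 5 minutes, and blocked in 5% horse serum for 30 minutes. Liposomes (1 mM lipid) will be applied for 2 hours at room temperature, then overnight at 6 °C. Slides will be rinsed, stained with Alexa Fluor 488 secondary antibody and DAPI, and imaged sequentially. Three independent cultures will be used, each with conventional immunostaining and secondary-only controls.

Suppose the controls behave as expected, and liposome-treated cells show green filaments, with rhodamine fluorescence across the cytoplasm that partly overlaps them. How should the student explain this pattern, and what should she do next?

The two colours report different things. Green locates the antibody, whether it is on a liposome, was never conjugated, or has come away on a lipid anchor. Free antibody would reach actin more easily than a whole liposome, so even a small amount could produce convincing filaments.

Rhodamine locates the dye or labelled lipid. Fixed, acetone-treated cells expose hydrophobic surfaces, and overnight incubation with 1 mM lipid gives ample opportunity for sticking and lipid transfer, which serum will not reliably block. With no targeting at all, she could therefore see red cytoplasm that partly overlaps the abundant filaments. Neither control contains liposomes, so neither tests this.

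The likeliest explanation is that the antibody still recognises actin, while much of the rhodamine is retained nonspecifically. Some targeted binding is possible, but she has not shown it. She should next compare unconjugated liposomes, isotype-conjugated liposomes, and plain liposomes mixed with free antibody, all at matched lipid and dye levels. She should also remove free antibody by size exclusion and try lower doses and shorter incubations. Targeting would be supported by rhodamine tracing filaments without secondary antibody, only with the specific conjugate, and disappearing after pre-blocking with unlabelled antibody. Even that would not establish access to intracellular actin in living cells.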